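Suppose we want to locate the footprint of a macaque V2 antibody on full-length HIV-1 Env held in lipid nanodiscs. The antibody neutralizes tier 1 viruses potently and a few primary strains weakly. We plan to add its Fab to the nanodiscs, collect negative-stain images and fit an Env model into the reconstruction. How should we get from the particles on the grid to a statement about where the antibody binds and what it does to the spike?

Start with what a particle records: the outcome of one Fab meeting one Env preparation. With soluble HIV-1 and SIV Envs, some V2 Fabs appear only on single protomers and leave the trimers bare, yet those Fabs form intact complexes with stabilized CH505 lacking the N156 glycan. It follows that failure on one Env cannot establish that an antibody always destroys trimers. Whether nanodisc Env behaves this way needs checking.

Next, a bound protomer could have been released by the Fab or could have been free already. The images look alike, so you need a control. Both protomers and trimers can give a binding signal, so you need EM. The steps follow from this.

1. Incubate nanodiscs equally with and without Fab, and compare protomer counts. If Fab occupies intact trimers, map those.
2. If it occupies only protomers, prepare soluble CH505.N156Q SOSIP with a chimeric gp41, E64K and A316W. The case is stronger if N156 loss improves neutralization, as it does for the macaque lineages known to bind this trimer.
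3. Test PGT145 binding before affinity purification and size exclusion. That route works for this construct, but BG505 N156D SOSIP barely binds PGT145 and forms more non-native particles. For a weak binder that recognizes 2G12, consider that column instead.
4. Confirm intact trimers by EM before adding Fab.
5. Incubate 10 µg of trimer with 36 µg of Fab in 100 µL overnight at 22°C, beside a Fab-free control.
6. Dilute, fix for 5 minutes in 0.08% glutaraldehyde, quench with Tris, concentrate and stain.
7. Reconstruct the bound trimers at low resolution, and compare them with closed and occluded-open models.

Success would locate the footprint on CH505, while leaving open whether the Fab breaks up your original Env. Use the nanodisc controls to address that question, and move the mapping to CH505.N156Q if the nanodisc trimers stay bare.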